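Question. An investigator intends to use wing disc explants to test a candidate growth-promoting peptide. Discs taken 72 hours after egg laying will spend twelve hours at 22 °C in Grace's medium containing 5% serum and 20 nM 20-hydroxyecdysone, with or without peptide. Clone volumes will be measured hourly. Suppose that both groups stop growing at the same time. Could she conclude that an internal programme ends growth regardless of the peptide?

Model answer. The inference assumes that the baseline conditions permit continued growth, although they were developed mostly for tissue of a different age. If the surroundings retain an inhibitor that the organism would have destroyed, treatment and control can hit the same ceiling. Their agreement then says little about either the treatment or the tissue.

Young discs in this medium probably face such a ceiling from extracellular adenosine, which larvae remove with deaminases. She might discard an active peptide and also claim a timer that doesn't exist. Neither conclusion is yet warranted.

She should culture siblings in four groups, with and without peptide, each with either vehicle or 8.3 ng/ml adenosine deaminase from dissection. The enzyme's usefulness is supported only qualitatively, so its effect must be checked through late volume growth and mitoses. If it extends growth, the original arrest depended on the medium, and the peptide should be judged in enzyme-supplemented cultures. If it doesn't, oxygen, compression and insulin signalling still need examining before she proposes an internal limit.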